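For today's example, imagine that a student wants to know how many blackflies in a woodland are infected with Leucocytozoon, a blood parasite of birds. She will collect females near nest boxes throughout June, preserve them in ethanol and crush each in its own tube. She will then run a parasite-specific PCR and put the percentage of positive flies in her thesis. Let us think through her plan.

Ask yourselves what goes into that tube. There is the fly, and there is whatever the fly has been drinking. The primers cannot tell a parasite established in the insect from one that arrived in this morning's blood. In blood-feeding flies, that can make infection look commoner than it is.

Nor need the effect be brief. In tsetse, practical experience suggests that trypanosome DNA remains detectable for up to eight days in the abdomen after an infected meal, against about a day in the head. We cannot assume those times for blackflies, but they give her good reason to compare body parts before she crushes the whole collection.

First, she records the site, species and any visible blood for every female. She must do this while the insects are intact, since the rest of the comparison depends on it.

Second, she takes a subset containing both fed and apparently unfed flies. She puts the head with its mouthparts in one tube and the abdomen in another, and stores the thorax. Each fly gets a new blade and dish, and the forceps get more than three minutes in 10% bleach, followed by a rinse.

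Third, she extracts the two parts separately and runs the same PCR on both. She sequences representative products and makes sure that negative extracts amplify with blackfly primers.

Now she sets the results beside her feeding records. If positives confined to the abdomen gather among fed flies, while head positives do not, heads are the first thing to try for the survey. If head positives gather among fed flies too, she leaves out the freshly fed ones. If abdomen-only positives are frequent in both groups, she dissects fresh flies and looks for parasites developing in the midgut.

She then processes the remaining catch accordingly, and her thesis gives the percentage with Leucocytozoon DNA detected, naming the tissue tested.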